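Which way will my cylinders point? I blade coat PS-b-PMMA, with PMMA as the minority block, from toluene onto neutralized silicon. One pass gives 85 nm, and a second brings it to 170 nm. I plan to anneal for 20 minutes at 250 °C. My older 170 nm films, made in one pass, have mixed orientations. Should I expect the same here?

Best answer: Not necessarily. Your better guide is an 85 nm film.

Your thicknesses add, which suggests that the first coat survived the second. On heating, each layer apparently microphase-separates before the boundary heals, and the new domains slow further mixing. The orientation chosen in that early period can survive your whole anneal.

Anneal a single 85 nm coat and image it. If its cylinders stand upright, predict that both layers will form upright cylinders, line up, and fuse through the full thickness. This needs testing for your polymer, because a buried boundary is different from a substrate or free surface, and separate early ordering is inferred rather than directly measured.

Prepare 170 nm films by both routes, and quench pieces below the glass transition after about 5, 60, 300 and 1200 seconds. Infiltrate the PMMA with metal oxide, remove the polymer, and examine cross-sections. A difference that fades is transient, while one that lasts suggests kinetic trapping. Even a seamless film may owe its orientation to layering.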